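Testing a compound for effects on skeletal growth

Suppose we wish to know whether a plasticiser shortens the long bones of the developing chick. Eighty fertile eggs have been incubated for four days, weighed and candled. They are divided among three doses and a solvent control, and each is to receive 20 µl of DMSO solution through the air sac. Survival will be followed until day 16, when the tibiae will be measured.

Dose, seal and lay down each egg before picking up another. Injecting a whole tray and leaving it blunt end up seems efficient, but even a few minutes upright reportedly raises mortality. The embryo floats at the top of the yolk, so standing probably holds it just beneath concentrated DMSO. This is bench experience, and neither the mechanism nor the size of the loss is established.

Set out solutions, labels, molten paraffin and a horizontal rack beforehand. Randomise the eggs and interleave treatments. Disinfect one blunt end, drill over the marked air sac and deposit the dose on the inner shell membrane without piercing it. Seal the hole and have the egg on its side within seconds. Write notes afterwards. Continue incubation horizontally, in random positions, at 37.5°C and 60% humidity, turning every six hours.

Check your handling first by comparing survival in solvent-injected and uninjected eggs. If bone lengths prove unchanged, measure the plasticiser in a few embryos per dose before calling it inactive.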